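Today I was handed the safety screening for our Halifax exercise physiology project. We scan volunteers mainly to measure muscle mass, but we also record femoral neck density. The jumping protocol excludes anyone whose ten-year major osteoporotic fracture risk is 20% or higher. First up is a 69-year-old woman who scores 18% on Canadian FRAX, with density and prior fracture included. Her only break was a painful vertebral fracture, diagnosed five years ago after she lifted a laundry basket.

Clearing her at 18% would admit someone we should exclude. FRAX cannot tell that her fracture was spinal, and it understates risk after those despite knowing bone density. I need to multiply by 1.3, which gives 23.4%.

For the remaining volunteers with low-trauma fractures over two years old, I'll apply that factor once for either a clinical vertebral fracture or multiple fractures. Multiple fractures also mean multiplying hip probability by 1.7. A solitary hip fracture gets no increase. Independent validation is lacking, so I'll record both versions of each score.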